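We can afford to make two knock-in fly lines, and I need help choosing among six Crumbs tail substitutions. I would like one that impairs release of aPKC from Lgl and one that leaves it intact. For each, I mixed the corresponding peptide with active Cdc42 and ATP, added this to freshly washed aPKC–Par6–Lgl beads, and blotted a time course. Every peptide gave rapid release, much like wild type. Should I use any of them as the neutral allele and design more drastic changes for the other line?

Please hold off on the flies, because even an inactive peptide could give those curves. Once isolated, this complex mostly acts as though it has no nucleotide bound, and ATP by itself clears most of the kinase in a few minutes. Crumbs and Cdc42 seem to work by hurrying ADP out of the stalled kinase, a step your assay probably omitted.

Put that step back by soaking the beads in 10 µM ADP with 10 mM MgCl2, 150 mM NaCl and 20 mM Tris pH 7.4. Try 10–15 minutes without washing afterward, and confirm that this strongly slows release by ATP alone while wild-type regulators restore it.

Then retest all six at 16 °C. Supply 1.4 µM Cdc42 Q61L, 100 µM GTPγS and 100 µM peptide, immediately followed by 100 µM ATP. Measure kinase relative to bait at 0, 2.5, 5, 10 and 15 minutes, and rank the initial rates.

Choose one reproducibly slow variant and one that matches wild type even at lower peptide concentrations. Such ranking has not been validated, so confirm both choices with a fresh preparation.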